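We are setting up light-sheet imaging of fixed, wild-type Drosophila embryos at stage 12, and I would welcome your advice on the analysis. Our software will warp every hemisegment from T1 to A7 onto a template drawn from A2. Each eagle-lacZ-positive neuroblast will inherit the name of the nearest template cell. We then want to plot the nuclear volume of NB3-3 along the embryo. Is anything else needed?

Nearest-position naming assumes that every hemisegment holds the same cells, and your thoracic ones do not. They have five Eagle-positive neuroblasts to the template's four. The additional one sits where abdominal NB3-3 does and would inherit its name, so your plot would join two different stem cells. Image Msh too, with Deadpan to recognise neuroblasts. The additional cell expresses Msh, whereas NB3-3 lacks it in both regions. Build a five-cell template for T1 to T3, and assign NB3-3 to the Eagle-positive, Msh-negative cell directly lateral to the additional one.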